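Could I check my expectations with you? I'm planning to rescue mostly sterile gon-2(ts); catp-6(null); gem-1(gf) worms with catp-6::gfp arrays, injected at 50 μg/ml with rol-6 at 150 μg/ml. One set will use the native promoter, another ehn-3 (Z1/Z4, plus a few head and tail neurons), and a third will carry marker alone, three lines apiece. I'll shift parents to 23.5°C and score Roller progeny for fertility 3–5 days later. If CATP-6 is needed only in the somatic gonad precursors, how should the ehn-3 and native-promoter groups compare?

If I imagine this experiment misleading you despite good controls, the step I can't see is where the rescuing protein acts. Both promoters could restore fertility while the marker lines stay sterile, yet the ehn-3 rescue could come from its head and tail neurons. For that to happen, those few cells would have to supply a signal strong enough to restart divisions in the gonad. CATP-6 is a membrane transport ATPase, and its genetic partners are a cation channel and a transporter involved in Z1/Z4 division, so action within those precursors is much more plausible. Under your premise, neuronal expression would be incidental.

I also wonder about a falsely weak rescue. Rolling reports the array in the hypodermis, so some Rollers will have lost it from the lineage producing Z1 and Z4. That loss would have to be frequent and consistently worse in one group to change the comparison. With the same marker and three independent lines each, I expect it mainly to cap rescue below 100% and add scatter. GFP in Z1/Z4 of young larvae would explain any odd line.

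If CATP-6 is needed only in the precursors, I expect the ehn-3 arrays to rescue about as well as the native-promoter arrays. Both should give substantially more fertile Rollers than the mostly sterile marker-only lines, with some sterile mosaics and overlapping values between lines. That result would support Z1/Z4 expression being sufficient, and I would run the experiment as planned.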